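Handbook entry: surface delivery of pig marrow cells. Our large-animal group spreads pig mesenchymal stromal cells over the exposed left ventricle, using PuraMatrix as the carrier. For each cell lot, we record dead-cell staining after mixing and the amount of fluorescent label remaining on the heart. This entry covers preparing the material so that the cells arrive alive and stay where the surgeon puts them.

1. Leave the peptide acidic. Adding NaOH first forms clumps and kills more cells.
2. Discard neutralized batches. Sonication restores cell survival, but the material leaves a beating heart within an hour, even if it clings to glass.
3. Mix with cells in Hanks' balanced salt solution just before spreading, at 0.8–1.0% final peptide. Weaker coats slip, and 1.2% harms cells. Stromal cells generally tolerate the resulting pH 4–5 for an hour.
4. Check survival against saline at 10 and 60 minutes, and cardiac retention at one hour, because performance in pigs is unconfirmed.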